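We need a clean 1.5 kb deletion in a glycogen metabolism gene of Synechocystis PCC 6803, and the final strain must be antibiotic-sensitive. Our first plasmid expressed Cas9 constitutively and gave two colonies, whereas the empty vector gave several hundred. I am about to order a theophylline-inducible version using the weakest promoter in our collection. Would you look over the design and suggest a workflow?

Order a strong promoter with a tight switch: Ptrc, its 5′ untranslated region, the constant region and riboswitch B, followed by untagged Cas9. Your weakest promoter may rescue transformation yet fail to supply enough nuclease for some twenty genome copies. You will need neither LacI nor IPTG.

Put the guide and a donor with roughly 350 bp arms on the same plasmid. Include PnrsB driving LVA-tagged MazF, because RSF1010 vectors linger after selection is withdrawn.

Select transformants without theophylline, alongside a control that expresses no Cas9. Bring three fresh colonies separately to an OD730 of 0.2, and spread fivefold dilutions on plates with and without 0.25 mM theophylline. You should see substantial killing. After 10–14 days, test green survivors for loss of the wild-type allele, and restreak mixed ones on inducer. Finally, plate on nickel without antibiotic and check for sensitivity, expecting a quarter to three quarters to be cured.

This design has been tried at few loci, so watch your controls. If transformants remain scarce, change the guide, or give Cas9 an LVA tag if the guide cannot move.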